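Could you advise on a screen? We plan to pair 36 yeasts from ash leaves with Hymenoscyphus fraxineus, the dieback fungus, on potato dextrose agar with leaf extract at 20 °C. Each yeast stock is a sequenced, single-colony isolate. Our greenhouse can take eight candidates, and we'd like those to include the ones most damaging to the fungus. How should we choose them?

Mixed cultures are the first worry with leaf isolates, but your purified stocks answer that.

The harder matter is judging damage while the two organisms still share a dish. The obvious score is how far the target spreads, but that tells you about the period when it was growing. It can't tell you whether it is still capable of growth.

With this fungus, a strongly inhibitory yeast can leave the mycelium fully viable, and an unremarkable one can kill it, perhaps through lysis after the colony has expanded. Taking the eight smallest colonies could lose most of your killers.

Replate the fungus, then, and let regrowth count alongside inhibition. Use at least two pathogen strains, three plates each, because a yeast that kills one may spare another. Include the fungus alone and with a non-antagonistic isolate, which may itself inhibit by 15–30%. Measure diameters before controls reach the rim, then put an equal, yeast-free plug from every plate on fresh medium. After about two weeks, compare regrowth with the controls. Give first places to yeasts that stop or sharply reduce regrowth of one strain and inhibit the other beyond your baseline. Fill the rest with other killers and the best reversible inhibitors, since either type might protect plants.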